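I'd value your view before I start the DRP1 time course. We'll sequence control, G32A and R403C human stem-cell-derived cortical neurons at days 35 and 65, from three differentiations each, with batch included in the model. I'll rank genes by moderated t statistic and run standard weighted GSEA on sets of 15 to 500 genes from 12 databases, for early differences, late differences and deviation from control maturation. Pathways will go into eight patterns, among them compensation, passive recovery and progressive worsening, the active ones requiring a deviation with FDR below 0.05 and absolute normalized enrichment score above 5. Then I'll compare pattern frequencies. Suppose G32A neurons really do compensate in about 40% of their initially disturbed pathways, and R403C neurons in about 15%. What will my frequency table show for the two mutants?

The number that concerns me is the normalized enrichment score of 5. GSEA's raw score is a running sum bounded by 1 in magnitude, and normalization divides it by the mean same-sign score under permutation. For sets of 15 to 500 genes, that null mean is roughly 0.2 to 0.5. Even perfect enrichment therefore tops out at roughly 2 to 5, and strong biological results usually fall around 2 to 3.5. Larger t statistics will not rescue this, because the score responds to where genes sit in the ranking and to their relative weights. Only an exceptional, large set could pass.

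The failed pathways will also be misleading. One that was disturbed at day 35 and actively corrected by day 65 will be recorded as having no qualifying deviation, just as if compensation had never happened. It will then fall into passive recovery or another non-active category, depending on your rules.

Your table will therefore show zero or almost zero compensation for both G32A and R403C, with progressive worsening and any other active patterns equally empty. The true 40% versus 15% difference will be hidden, perhaps resurfacing as more apparent passive recovery in G32A.

Before starting, drop the score cutoff and use FDR below 0.05 with a deviation opposing the early defect, or add a modest threshold of about 1.5. Check that 5 wasn't a slip for 0.5 or 1.5, and confirm that the comparison between mutants holds across reasonable cutoffs.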